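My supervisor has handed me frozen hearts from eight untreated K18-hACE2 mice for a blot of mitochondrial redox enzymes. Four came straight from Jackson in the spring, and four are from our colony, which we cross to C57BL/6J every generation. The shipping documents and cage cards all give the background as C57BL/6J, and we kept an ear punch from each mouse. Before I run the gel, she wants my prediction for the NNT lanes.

My first thought was eight blank lanes, since C57BL/6J has the Nnt deletion. But this line started on C57BL/6J × SJL/J, and the SJL/J copy works. None of my documents reports what these particular mice inherited at that locus. All four purchased animals could be carriers, and our backcrossing makes the deletion likelier without guaranteeing it. For now, my answer is that either result is plausible in every lane.

I have no verified parental genotypes, so I will test all eight ear punches by PCR for both alleles, with known intact and deleted DNA as controls. I will repeat anything faint or ambiguous.

Then I can predict mouse by mouse. One or two intact copies should give full-length NNT, while two deleted copies should give none. I will load a known carrier's lysate so that an empty lane means something.

Genotype gets its own column in my records. I cannot describe a carrier as pure C57BL/6J, and finding the deletion will not certify the rest of a mouse's genome.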